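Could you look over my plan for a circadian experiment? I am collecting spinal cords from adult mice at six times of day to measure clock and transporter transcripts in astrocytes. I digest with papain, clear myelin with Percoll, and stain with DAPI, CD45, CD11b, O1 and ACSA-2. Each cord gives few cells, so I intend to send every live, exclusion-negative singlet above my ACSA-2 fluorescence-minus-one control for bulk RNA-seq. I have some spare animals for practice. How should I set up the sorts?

The usual approach is to call everything above that control an astrocyte, but the control only shows where background ends. In adult mouse brain, the positive range holds both bright astrocytes and an intermediate population that carries neuronal and endothelial RNA. Neurons and vessels have clocks too, so you could assign their rhythms to astrocytes.

Your exclusion antibodies target neither source. Nor does it protect you that most adult neurons die during digestion, because fragments without nuclei can retain RNA and pass as DAPI-negative singlets.

1. Keep gating live singlets negative for CD45, CD11b and O1, since myeloid cells and oligodendrocytes can pick up ACSA-2 stain.
2. Split the positive events into ACSA-2-high and ACSA-2-intermediate gates. View each on forward versus side scatter, and use the difference between their profiles to place the boundary.
3. From your spare animals, collect high-only, high-plus-intermediate and unsorted samples. Run qPCR for Aldh1l1, Snap25, Syt1 and Pecam1. Raise the boundary if the high-only sample shows poor depletion of neuronal or endothelial markers.
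4. Collect only the high population, with identical criteria at all six times. This is the step that matters most. If yield is short, pool cords within a time point and leave the gate alone.
5. After sequencing, compare log2 transcripts per million for astrocytes (Aldh1l1, Slc1a2, Aqp4), neurons (Tubb3, Snap25, Syt1) and endothelium (Pecam1, Tie1). Include Mog, Pdgfra and Pdgfrb for oligodendrocytes, their precursors and pericytes. You want every non-astrocyte panel to be very low.

The evidence for this gate is a limited set of markers in whole brain, so your pilot has to establish whether it works in cord and how much difference it makes. Strict gating may also lose astrocytes that really are dim, so describe your rhythms as those of ACSA-2-high cells.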